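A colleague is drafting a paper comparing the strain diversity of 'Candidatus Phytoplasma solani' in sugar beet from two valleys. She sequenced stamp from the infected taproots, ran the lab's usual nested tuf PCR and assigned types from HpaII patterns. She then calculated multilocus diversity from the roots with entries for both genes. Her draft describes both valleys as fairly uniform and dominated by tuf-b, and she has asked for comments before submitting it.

Rerun every root with a weak or missing tuf band using fusAF1/tufBR1 on the original extract, followed by semi-nested fusAF2/tufBR1, before calculating diversity. The ordinary nest can drop nearly one infected beet in two, so requiring both genes may have silently removed much of the collection. The alternative primers should restore most excluded roots. Their performance outside a narrow geographical range is uncertain, and a table of samples typed per system and valley will show the local benefit.

The apparent dominance of tuf-b also needs testing, because HpaII cannot pick out tuf-d. Give old and rescued products separate TaiI (65°C) and HpaII (37°C) digests. Run these on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references from the corresponding primers. Sequence to distinguish tuf-b1 from tuf-b2 and to confirm each multilocus combination, aligning only the shared fTufAy/rTufAy region.

Roots that resist both systems belong in the paper as partial genotypes, as their stamp sequences may be unique. The valleys can then be compared again.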